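Blood tests for troponin are meant to reveal heart injury by detecting a protein that leaks from damaged muscle. Yet in mice that become ill days after dosing, levels can rise and return to normal before symptoms begin, probably because leakage slows while removal continues. In general, a low final reading cannot distinguish something that never appeared from something that has already passed.

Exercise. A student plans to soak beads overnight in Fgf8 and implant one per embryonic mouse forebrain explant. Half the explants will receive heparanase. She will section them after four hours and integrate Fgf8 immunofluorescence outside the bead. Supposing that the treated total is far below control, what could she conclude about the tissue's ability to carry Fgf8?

Solution. The bead, like the injured heart, releases protein into its surroundings, and the explant, like the blood, shows only what remains at sampling. She could therefore declare the tissue a poor carrier after missing its peak. Indeed, treated profiles exceed controls at one hour, drop below them at two and are nearly gone at four.

Her identically loaded beads also become unequal. In treated tissue their signal approximately halves by four hours. Faster release or reduced stability may be responsible, and depletion may explain only part of the fading. Her endpoint cannot separate source effects from tissue effects.

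Unlike a blood sample, though, her section contains the source. She should quantify a thin band just within each bead's boundary, add one- and two-hour groups, and compare beads first. Only where those signals match should she interpret the gradients as tissue differences.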